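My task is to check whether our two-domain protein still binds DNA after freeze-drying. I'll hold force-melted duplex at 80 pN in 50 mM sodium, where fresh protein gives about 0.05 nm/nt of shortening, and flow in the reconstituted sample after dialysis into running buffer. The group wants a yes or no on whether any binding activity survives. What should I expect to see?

Leftover drying additives could alter the tether, but dialysis takes care of those. I do notice that a loose strand will be lying alongside a stretched one. If protein hitches them together, each feels less tension and the tether shortens. That probably accounts for most of our usual signal, and would mislead anyone who read it as compaction.

But the error arises only when length is translated into shape, and I'm asked only about binding. Protein has to bind in order to couple strands, just as it does to bend them, so either source of shortening means yes.

I'll use the melted duplex as planned, with no single-strand comparison. A fully active sample should shorten it by about 0.05 nm/nt, and a partly active one may act more slowly or give less. I'll report any clear shortening beyond the buffer baseline as surviving binding activity.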